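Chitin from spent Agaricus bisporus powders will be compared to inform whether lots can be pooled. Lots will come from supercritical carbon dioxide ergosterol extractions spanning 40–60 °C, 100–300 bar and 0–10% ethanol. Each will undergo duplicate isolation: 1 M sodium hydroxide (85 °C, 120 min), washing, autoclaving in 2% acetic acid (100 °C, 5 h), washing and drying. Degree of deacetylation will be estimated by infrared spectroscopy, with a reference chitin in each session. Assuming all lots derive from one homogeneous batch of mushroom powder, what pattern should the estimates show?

The reading depends on whether the ergosterol extraction could leave a lasting difference in acetylation. Chitin's acetyl groups are held by amide bonds, and extensive removal typically takes roughly 40–50% sodium hydroxide at high temperature. Carbon dioxide and ethanol at 40–60 °C will not cleave them appreciably, even at 300 bar. Pressure and lipid removal might open the powder somewhat, but improved access matters little when the subsequent alkali is only about 4% and causes limited deacetylation. Two hours in that hot alkali will also swell every lot and strip its protein and residual lipid, largely erasing differences in accessibility.

Differences between lots will be judged against the spread of duplicate isolations, with the reference chitin tracking variation between sessions. Scatter of a few percentage points is a reasonable rough expectation for infrared estimates.

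Since the starting powder is shared, the estimates should cluster around one value typical of predominantly acetylated chitin, with no trend in temperature, pressure or ethanol content. That result will support pooling the lots with respect to degree of deacetylation.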